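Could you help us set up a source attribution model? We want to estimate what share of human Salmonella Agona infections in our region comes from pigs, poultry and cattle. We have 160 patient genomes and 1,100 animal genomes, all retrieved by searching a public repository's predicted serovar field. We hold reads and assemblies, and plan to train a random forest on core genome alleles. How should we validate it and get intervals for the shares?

Verify the serovar before training. If a related serovar has slipped in mainly from one host, the model will learn it as that host's signature, and cross-validation will reward the mistake.

1. Rerun SeqSero2 on everything, even if the repository used it. Stored and local calls can differ systematically, perhaps for a few isolates per hundred. Evidence on that rate is limited, so calculate yours.
2. Add bettercallsal on reads and SISTR on assemblies. Hold back probable mixtures, count partial formulas separately, and tabulate conflicts by alternative serovar, antigen and host.
3. Place disputed isolates, undisputed ones and confirmed references in a fliC, fljB or rfb tree, according to the antigen. Cluster allele profiles and gene content separately.
4. Exclude groups for which local calls, tree and clusters all contradict Agona. Do so even if SISTR's cgMLST label says Agona, as the nearest reference can have different antigens. Treat renaming supported only by genome similarity as unresolved.
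5. Now cross-validate, keeping near-identical isolates in one fold, and bootstrap those clusters for intervals. Estimate the shares with and without unresolved groups.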